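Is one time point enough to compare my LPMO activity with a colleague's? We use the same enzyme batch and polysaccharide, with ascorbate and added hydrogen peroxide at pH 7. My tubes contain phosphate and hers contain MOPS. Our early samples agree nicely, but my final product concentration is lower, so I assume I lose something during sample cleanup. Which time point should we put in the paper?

Report both initial rate and total turnover, naming the buffer. Phosphate can inactivate some LPMOs early and slow copper reduction roughly tenfold, yet leave initial rates intact because one reduction supports many cleavages. The evidence is narrow, so check yours. Run full curves in both buffers side by side at matched pH and temperature. At any plateau with peroxide left, add fresh enzyme; renewed consumption indicates inactivation. Separately, decrease ascorbate and then substrate. A growing buffer difference suggests re-reduction has become limiting, which is when slower reduction actually costs product.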